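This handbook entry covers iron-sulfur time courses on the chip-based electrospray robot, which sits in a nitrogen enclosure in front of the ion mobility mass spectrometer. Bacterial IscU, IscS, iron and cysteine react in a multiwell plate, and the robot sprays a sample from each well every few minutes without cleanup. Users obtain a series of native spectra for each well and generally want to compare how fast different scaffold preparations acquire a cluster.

Each spectrum records chemistry that took place in the spray solution, so that solution helps set the measured rate. Ammonium acetate, the customary choice, inhibits cluster assembly by IscS even when the peaks are sharp and the enzyme keeps its pyridoxal phosphate.

1. **Exchange both proteins into deoxygenated 200 mM ammonium formate, pH 8.0.** This buffer is volatile and supports assembly. Hold oxygen below 2 ppm to protect the iron and clusters.
2. Deplete all scaffold preparations of zinc to a similar level, because bound zinc excludes iron.
3. Prepare 10 µM IscU with 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, and initiate with 0.2 µM IscS. More enzyme produces obscuring +32 Da sulfur adducts. IscU above about 15 µM may cause blockages, depending on the source.
4. **Before running a plate, measure the rate optically, because formate is itself partly inhibitory.** Record anaerobic absorbance at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Calculate ε = A/(IscU concentration × path length). The ratio of initial slopes estimates the slowdown. Confirm that the preparations fall in the same order in each buffer.
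5. Start fresh wells, sample immediately, log the delay and continue for 25–30 minutes. Express the cluster-bound signal as a fraction of all IscU signal, and compare it with the absorbance trace to check that both follow the same process.
6. Verify the [2Fe-2S] peak, which lies roughly 174–176 Da above the bare protein. Iron-57 should add about 2 Da, and sulfur-34 cysteine about 4 Da. Sulfur adducts need no iron and are therefore no proof of a cluster.
7. Label the results as relative rates in formate, since these conditions are not physiological. For other enzyme systems, assay activity in each candidate buffer before choosing one.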